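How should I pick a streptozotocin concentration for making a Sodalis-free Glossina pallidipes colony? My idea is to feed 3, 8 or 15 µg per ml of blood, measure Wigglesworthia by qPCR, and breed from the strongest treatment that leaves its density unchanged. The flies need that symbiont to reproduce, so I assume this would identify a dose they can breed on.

That rule could select a dose that ends your colony. In laboratory Glossina morsitans morsitans, 2.5–20 µg/ml causes ovarian atrophy and limits each female to one larva at most, while Wigglesworthia density looks normal. All three of your concentrations lie in that range. What works in that species is 0.5 µg/ml given continuously. For G. pallidipes, it is the best starting bet and needs checking.

Set up one group on untreated blood and another receiving 0.5 µg/ml at every meal from emergence onward. Mate both, and compare larvae per surviving female for two cycles or more, because the first deposition can succeed before sterility shows. Screen the offspring for Sodalis by qPCR and microaerophilic culture, including untreated positive controls. For the other symbionts, compare genome copies per host genome with those of untreated flies of equal age.

Reduced fecundity or depletion of those symbionts calls for less drug, whereas persistent Sodalis calls for a cautious increase that stays under 2.5 µg/ml. Replace your planned series with this low-dose comparison.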